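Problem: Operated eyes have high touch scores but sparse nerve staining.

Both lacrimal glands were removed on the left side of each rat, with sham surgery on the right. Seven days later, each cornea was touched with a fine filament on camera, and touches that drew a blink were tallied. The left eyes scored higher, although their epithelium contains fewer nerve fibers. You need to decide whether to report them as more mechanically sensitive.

Such tallies arise from two events, because the filament first presses the cornea and then leaves it. Early after excision, an eye can blink less during pressure but frequently on release. Counting both together can lift it above sham and reverse the conclusion. A fixed window after contact is unreliable too, since its contents depend on how long each press lasts.

1. Use footage showing the tip and lids, with ten central presses per eye and a consistent hold, such as one second. Controls should respond to about half.
2. Mark the frames where the tip touches and leaves the cornea.
3. Count closure beginning between those frames as a pressure blink, including closure that dislodges the filament.
4. Count a new closure immediately after removal, say within half a second, as a release blink. Both suggested timings are untested, so settle them on blinded pilot videos, keeping this window short enough that spontaneous blinks rarely enter it.
5. Label each press as pressure only, release only, both or neither.
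6. For N valid presses, calculate sensitivity as 100 × (pressure only + both) / N and the release-only score as 100 × release only / N. Add them for the combined score, and report all three at each time point.
7. Compare with equally long unstimulated windows, because dry eyes blink more on their own.

If sensitivity is below sham while the combined score is above it, report reduced pressure responses with increased release blinking. Compare this with your staining, treating any link as correlational. Capsaicin responses and spontaneous blinking cannot confirm the mechanical score, since both can rise as it falls.

The evidence for this reversal is narrow, so check it in your own animals at your own force. The cause of release blinks is unknown, and they should not be called pain or artifact.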